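A cold binding assay is meant to tell you whether an inhibitor stops a virus attaching. Cytomegalovirus can bind normally on ice despite an inhibitor that reduces the particles retained at body temperature. Possibly the cold assay sees only loose tethering.

Chromosome spreads are meant to reveal DNA repair. In Arabidopsis mutants, chromosomes can look whole in the first meiotic division and fragment in the second, probably because sister chromatids had held the pieces together. Both times, passing an easy test conceals failure at a harder one.

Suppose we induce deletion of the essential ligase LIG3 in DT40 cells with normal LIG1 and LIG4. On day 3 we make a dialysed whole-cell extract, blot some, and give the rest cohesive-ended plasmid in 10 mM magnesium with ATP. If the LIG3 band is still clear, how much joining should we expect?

Binding an antibody is our easy test, and ligation our hard one, so the band may promise too much. In fact, joining can be nearly undetectable by days 2 to 3. The other ligases support repair in cells, but this reaction mainly reports LIG3. Why the band lingers is unknown, and not every laboratory finds the mismatch, so test your line.

Time depletion by joining, sampling daily. Check that 5 µg of depleted extract fails where 0.5 µg of control works, and that about 5 ng of purified LIG3 restores it. Then, band or no band, measure cellular repair before apoptosis rises, usually on days 3 and 3.5.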